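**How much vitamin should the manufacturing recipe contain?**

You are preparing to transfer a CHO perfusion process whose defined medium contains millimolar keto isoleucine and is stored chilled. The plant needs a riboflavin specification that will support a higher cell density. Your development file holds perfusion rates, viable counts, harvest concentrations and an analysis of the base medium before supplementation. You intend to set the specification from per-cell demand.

The tempting shortcut is to scale up the difference between base medium and harvest. However, keto isoleucine can reduce riboflavin during cold storage without cells, likely through faster chemical breakdown. Treating that loss as consumption inflates projected demand.

Measure the finished medium at the reactor inlet by standard addition. Multiply its inlet-to-harvest difference by perfusion rate, subtract the cell-free loss rate under culture conditions and divide by viable density. Scale that demand to the target density, and specify the riboflavin that must remain in the finished medium after the plant's hold.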